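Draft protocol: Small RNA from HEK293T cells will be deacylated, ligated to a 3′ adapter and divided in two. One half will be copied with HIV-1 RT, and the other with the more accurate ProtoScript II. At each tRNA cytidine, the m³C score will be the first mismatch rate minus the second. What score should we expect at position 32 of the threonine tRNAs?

Comments: The blank is defined by an enzyme's general reputation. Average performance can conceal a strong response to one particular substrate, and a blank that responds to the target subtracts the signal itself.

Here the supposed blank is ProtoScript II. Expect scores near or below zero at real sites, which would make heavily methylated tRNAs look unmodified.

Though it is an M-MuLV derivative, ProtoScript II crosses m³C readily and miscopies it slightly more often than HIV-1 RT does. This is unexplained, and the exact order may vary with sequence and buffer, so general fidelity cannot assign these roles. Revise as follows.

1. Make ProtoScript II the detecting enzyme.
2. For the control, demethylate two-thirds of the ligated RNA with AlkB D135S for two hours at 25 °C.
3. Copy treated and untreated RNA in the supplied buffer with 1 mM dNTPs and 10 mM DTT, at 42 °C for one hour and 35 °C for 16 hours.
4. Begin by requiring 20 reads, 20% mutation and a fall of at least half after AlkB.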